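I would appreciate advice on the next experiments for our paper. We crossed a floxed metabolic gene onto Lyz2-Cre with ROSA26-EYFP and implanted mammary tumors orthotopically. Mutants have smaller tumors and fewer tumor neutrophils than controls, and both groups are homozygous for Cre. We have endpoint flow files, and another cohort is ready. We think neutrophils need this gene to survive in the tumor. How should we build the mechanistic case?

Establish how many tumor neutrophils are actually targeted before pursuing a survival mechanism. Lyz2-Cre labels most neutrophils in healthy blood, but inside a tumor it may mark only a fifth, even with two Cre copies. Tumor monocytes, macrophages and CD11b+ dendritic cells may be nearer half, so your phenotype could originate in them. These estimates depend on one model and reporter, and experience elsewhere is mixed, so test them in your animals.

1. Reopen the flow files. Define populations by surface markers, then calculate the EYFP-positive fraction of each, separately by genotype. Look closely at controls, where loss of the gene cannot have removed labeled cells.
2. Repeat this at the same endpoint in a few new mice, setting thresholds with a Cre-negative tumor bearer. Collect blood and lung too. Lung neutrophils should label better than tumor neutrophils, and almost fully labeled alveolar macrophages show that driver and reporter function.
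3. Size your sorts using those measurements. Multiply live target cells per mouse by labeled fraction and sort recovery. Divide the cells required per replicate by that product and round up to get the number of mice.
4. Sort EYFP-positive and EYFP-negative cells and assay genomic recombination. A recombined reporter in negative cells indicates weak fluorescence, whereas an intact stop cassette indicates absent recombination. Assay your metabolic gene separately, because loci recombine at different rates.
5. Compare survival in reporter-positive neutrophils from mutants and controls, matched for both Cre and reporter copy number. Remember that this subset may not represent all tumor neutrophils.
6. Test for an indirect effect by depleting a better-targeted population, such as macrophages, or by transferring wild-type neutrophils into both host genotypes.

If the drop in neutrophils exceeds what the targeted fraction could explain, give the last experiment priority.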